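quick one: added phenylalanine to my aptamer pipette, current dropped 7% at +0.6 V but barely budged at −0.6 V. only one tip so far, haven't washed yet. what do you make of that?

It looks promising. If +0.6 V is your low current branch, as is usual for DNA-coated tips, the pattern fits an aptamer layer contracting on binding. Contraction concentrates the layer's charge and probably slows ions within it. Both effects lower the current on that branch but tend to cancel on the high current one, so little change at −0.6 V is expected. A simple change in bulk conductivity would tend to move both. With one unwashed tip, though, you can't yet separate binding from drift or nonspecific adsorption.

I'd do the following while it's still mounted:

- Take a few more sweeps before washing. A step that settles to a plateau is encouraging, whereas a continuing slope that was already there in buffer suggests drift. You want the 7% to be at least three times the baseline variation.
- Wash with three buffer exchanges, allow 15 to 30 minutes, and repeat the same dose. Recovery followed by a second drop is your best quick evidence. Release from a narrow tip can be slow, so incomplete recovery doesn't rule out binding.
- Add a blank of the same volume in the same way. If that also lowers the current, match the stock's pH, salt and temperature to the bath, and check whether the zero crossing has shifted.

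If it passes, run five or six increasing concentrations spanning your dose on at least three tips, with a fixed incubation time. Use +0.6 V as the readout and normalise each tip to its own buffer current. Save the full sweeps too, since the rectification ratio helps separate surface changes from overall conductance drift.

For specificity, try tyrosine or tryptophan at a matched concentration, and phenylalanine on a tip carrying scrambled DNA. A similar drop on the scrambled tip would point to a nonspecific effect. If your present tip never recovers or becomes noisy, suspect a partial blockage and repeat on a fresh one with filtered solutions.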